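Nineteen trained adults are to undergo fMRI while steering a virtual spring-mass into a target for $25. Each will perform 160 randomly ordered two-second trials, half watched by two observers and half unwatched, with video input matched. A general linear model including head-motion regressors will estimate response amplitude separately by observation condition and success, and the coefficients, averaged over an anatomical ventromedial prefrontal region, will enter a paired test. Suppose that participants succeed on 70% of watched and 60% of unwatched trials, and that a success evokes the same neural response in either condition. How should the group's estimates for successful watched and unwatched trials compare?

Your success rates give about 56 watched and 48 unwatched successes per person, so it is fair to ask whether the imbalance could create a difference. A regression coefficient estimates the response per trial, however, and adding trials improves its precision without increasing its expected size. The unwatched standard error will be roughly 8% larger, from the square root of 56/48. That could matter if you compared thresholded voxel counts or individual t-values, but you are averaging coefficients over an anatomically defined region. The paired test works on within-person differences and doesn't require equal precision in the two conditions.

Haemodynamic responses to neighbouring two-second trials may also overlap. To bias the comparison, that overlap would have to be mismodelled differently between conditions. Random ordering gives both much the same mix of neighbours, and failures have their own regressors, so any remaining bias should be small.

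The group's estimates for successful watched and unwatched trials should therefore be about equal, with the unwatched estimate slightly noisier. The paired difference should centre on zero, reaching significance only at about the nominal false-positive rate, or 5% of the time at a 0.05 threshold.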